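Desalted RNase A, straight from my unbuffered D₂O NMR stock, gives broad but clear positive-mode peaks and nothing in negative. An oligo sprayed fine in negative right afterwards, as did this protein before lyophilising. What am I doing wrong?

Probably nothing, beyond spraying it from unbuffered D₂O. Basic proteins like RNase A (pI about 9.6) can spray well in negative mode from H₂O yet vanish in D₂O, even after desalting, probably because the signal splits across many sodium adducts. The oligo shows that negative mode works, but it would be largely spared even in D₂O.

Dilute one aliquot at least tenfold into H₂O (more is better, as even 10% D₂O can add adducts) and another equally into D₂O, aiming for about 10 µM, and spray them from matching tips.

- If only H₂O restores the signal, it's the solvent. Exchange into 20 to 100 mM ammonium acetate in H₂O near pH 7. To keep the label, make that buffer in D₂O, try a tip of about 1 µm or less and raise the in-source activation. All three reduce adducts, though recovery may be partial.
- If neither works, suspect salt or acid picked up during NMR preparation, especially if you adjusted the pD. Desalt again into ammonium acetate, twice if necessary, since RNase A holds on to phosphate and sulfate.
- If both work, the stock was simply too concentrated.

Use the lowest voltage that gives a stable spray, because water discharges readily in negative mode. If you only need the mass, stay in positive.

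The broad peaks needn't mean damage. RNase A has over 200 exchangeable hydrogens, so deuteration and partial back-exchange can shift and widen them, as can adducts. Buried amides will keep the mass slightly high even after you return to H₂O.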